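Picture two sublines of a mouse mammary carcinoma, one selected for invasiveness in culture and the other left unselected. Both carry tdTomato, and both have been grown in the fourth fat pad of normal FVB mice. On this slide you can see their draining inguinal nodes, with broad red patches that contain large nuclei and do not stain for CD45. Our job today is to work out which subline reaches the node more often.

First, stain for CD21/35 and IgD, and set aside all the red that follows a CD21/35-bright web inside an IgD-outlined follicle. That web consists of follicular dendritic cells. They collect tdTomato released by the tumour even when no cancer cell has arrived. They are stromal, clustered and large-nucleated, so everything that just looked convincing describes them too. Count them, and two quite different sublines may seem the same. A tumour-free mouse won't warn you, because it has no reporter to collect.

Next, make the comparison fair by harvesting at equal primary size. Otherwise you are partly measuring growth.

Now read at least three separated levels, blinded. Dismiss specks within CD169-positive macrophages, and look for whole, nucleated, marker-negative cells full of red, especially beneath the capsule. Call each mouse using a cutoff you chose beforehand. For burden, divide summed confirmed tumour area by summed node area and multiply by 100.

We know this from just one mammary model, so measure the webs separately and see what they would have added in yours.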